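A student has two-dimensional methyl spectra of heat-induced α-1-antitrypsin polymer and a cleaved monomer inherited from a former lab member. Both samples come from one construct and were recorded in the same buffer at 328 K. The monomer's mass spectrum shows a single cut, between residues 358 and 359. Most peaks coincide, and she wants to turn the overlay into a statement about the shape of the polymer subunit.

Begin with what sets a methyl shift: the packing of nearby atoms, especially aromatic rings. The difference between two spectra therefore contains the effect of polymerisation plus anything peculiar to the reference.

That second contribution matters when cleavage shortens the strand entering sheet A. Glu-C, cutting at P5–P4, leaves it four residues short and displaces surrounding peaks by as much as 0.3 ppm. Such a reference would need replacing with a chymotrypsin digest. Here, however, the 358–359 bond is P1–P1′. The strand is complete, so the truncation contribution is zero and the inherited sample is suitable.

Direct subtraction follows. For each assigned methyl, take the proton and carbon differences. Divide the carbon difference by four to allow for its wider range, then combine them as a distance: Δδ = √[ΔδH² + (ΔδC/4)²]. Plot these values on the cleaved structure.

Small values throughout imply matching environments, so she can conclude that the subunit has the inserted conformation. How neighbouring subunits connect is constrained only indirectly.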